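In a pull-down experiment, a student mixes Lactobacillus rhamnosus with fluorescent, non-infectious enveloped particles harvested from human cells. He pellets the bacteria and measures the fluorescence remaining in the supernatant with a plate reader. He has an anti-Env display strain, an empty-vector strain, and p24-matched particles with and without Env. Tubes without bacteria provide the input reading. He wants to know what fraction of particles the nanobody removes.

**Can loss of Env-deleted particles serve as his blank?**

It may be too large a blank. Those particles retain producer-cell glycoproteins, which probably attach to bacterial lectins, and they can adhere more readily than Env-bearing particles. They then leave the supernatant with the pellet, so subtracting their loss makes the nanobody look weaker than it is.

**What should he change and calculate?**

He should include 50 mM methyl-α-D-mannopyranoside in PBS with 2% BSA in every tube, including the input tubes. The sugar competes at sites that albumin cannot block. After correcting for buffer fluorescence, he calculates removal as 1 − (supernatant signal / input signal) for all four combinations. Nanobody-dependent removal is the display value minus the empty-vector value for Env-bearing particles.

**How will he know that it helped?**

He should run the set with and without sugar. More Env-deleted particles should stay in suspension, while the display strain should still remove more Env-bearing particles than the control strain. The mechanism is inferred and particle preparations vary, so persistent background calls for a sugar titration.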